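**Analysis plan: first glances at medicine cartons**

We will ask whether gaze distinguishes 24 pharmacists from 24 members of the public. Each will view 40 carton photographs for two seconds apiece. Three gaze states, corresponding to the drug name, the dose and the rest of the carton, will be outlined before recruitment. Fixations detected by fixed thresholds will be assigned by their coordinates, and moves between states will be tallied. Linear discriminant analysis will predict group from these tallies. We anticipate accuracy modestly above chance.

The three states are drawn in advance, so obtaining the transitions involves only counting. This determines how many runs are needed.

When states are learned from random starting values, the fit can differ between runs. For three-state hidden Markov models fitted with SMAC with HMM to two-second gaze on film stills, using within-condition scaling and one principal component, the seed shifts accuracy by a few percentage points and changes whether weak classification is significant. Such work needs refitting under several preset seeds. Our tallies and discriminant involve no random fitting, so we will analyse them once, as follows.

1. For each participant, we will total the six possible directed moves between different regions across all photographs.

2. We will hold out one participant, estimate scaling from the other 47 with both groups pooled, and train the discriminant on those 47 with equal class priors. We will apply that scaling and classifier to the person held out.

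3. After every participant has been held out, we will calculate accuracy as the proportion assigned to the correct group.

4. We will shuffle group labels among whole participants 2,000 times, retaining 24 per group, and repeat the cross-validation for each shuffle.

5. We will calculate p = (b + 1)/2,001, where b is the number of shuffles with accuracy at least as high as that observed. The significance threshold will be 0.05.

6. We will report the region outlines, fixation thresholds, observed accuracy, mean shuffled accuracy and p value.

A narrow margin over chance will not alter this schedule, because recounting would return identical features and identical accuracy. We will draw our conclusion from the single run.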